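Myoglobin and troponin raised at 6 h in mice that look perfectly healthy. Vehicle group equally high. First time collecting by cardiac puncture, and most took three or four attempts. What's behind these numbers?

Most likely it's the cardiac puncture. Repeated needle passes damage myocardium and release both proteins straight into the sample, which fits healthy mice and equally high vehicle values.

- Hemolysis from difficult draws can also interfere, so check whether the highest values track pink serum or more attempts.
- Rough restraint or intramuscular dosing can add myoglobin, but wouldn't readily explain cardiac troponin.
- Vehicle toxicity is less likely, and worth pursuing only if values stay high with clean sampling.

To check, bleed a few untreated and vehicle mice from the inferior vena cava under terminal anesthesia, using a 25G needle and gentle suction. Low values in both implicate the puncture. This run can't rule a drug effect in or out, so repeat it by that route, practicing on cadavers first.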